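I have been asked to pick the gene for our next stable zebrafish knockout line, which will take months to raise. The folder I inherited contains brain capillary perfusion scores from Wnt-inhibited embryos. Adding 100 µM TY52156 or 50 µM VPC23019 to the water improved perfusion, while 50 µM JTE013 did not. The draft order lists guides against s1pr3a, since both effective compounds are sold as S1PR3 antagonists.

That gene choice depends on mammalian labels. In zebrafish at these doses, TY52156 selectively hits S1pr1, VPC23019 apparently blocks S1pr1, S1pr2, S1pr3a and S1pr5a, and JTE013 leaves S1pr2 overexpression unrescued. My leading candidate is therefore s1pr1, and JTE013 excludes nothing.

Those assignments are thinly supported, so I will hold the order. I'll inject each receptor's mRNA separately into one-cell embryos, add each drug or vehicle from 5.5 to 24 hours, and see which phenotypes are rescued. If TY52156 rescues only s1pr1, and transient s1pr1 knockout improves perfusion, we will raise that line.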